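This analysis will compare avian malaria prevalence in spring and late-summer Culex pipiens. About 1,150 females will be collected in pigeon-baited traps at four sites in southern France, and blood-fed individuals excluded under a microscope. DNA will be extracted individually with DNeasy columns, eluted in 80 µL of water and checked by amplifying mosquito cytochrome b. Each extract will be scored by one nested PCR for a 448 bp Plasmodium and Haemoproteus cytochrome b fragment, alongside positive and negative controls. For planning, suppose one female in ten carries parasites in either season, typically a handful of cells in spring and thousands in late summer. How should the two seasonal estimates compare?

The comparison depends on whether parasite DNA reaches the reaction tube equally reliably in both seasons. Nested PCR can amplify a few molecules, but it sees only a small fraction of the 80 µL extract, typically 1–2 µL.

The mitochondrial target helps, because each parasite carries multiple copies. As a rough estimate, five cells with twenty copies each give 100 targets, of which perhaps 50 survive extraction intact. A 1–2 µL aliquot then contains about 0.6–1.3 copies on average, and the chance that it contains any is roughly 45–70%. Imperfect amplification amid abundant mosquito DNA lowers detection further. Thousands of parasites, by contrast, supply hundreds of copies per reaction and will almost always be detected. Equal performance would require at least three or so amplifiable copies per spring reaction, which a handful of cells cannot reliably provide.

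The controls would not reveal these misses. Mosquito cytochrome b is so abundant that it amplifies even from a poor extract, and an ordinary positive control says little about performance near one copy.

The late-summer estimate should therefore be close to the true 10%, while the spring estimate should be lower, perhaps roughly 3–7% depending on template volume and recovery. The survey would suggest a seasonal rise in prevalence when only parasite load had changed. Running several PCRs per extract, including initial negatives, with more template would reduce the bias and allow detection probability to be estimated for each season. A dilution series in mosquito DNA and qPCR measurement of load would support that correction.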